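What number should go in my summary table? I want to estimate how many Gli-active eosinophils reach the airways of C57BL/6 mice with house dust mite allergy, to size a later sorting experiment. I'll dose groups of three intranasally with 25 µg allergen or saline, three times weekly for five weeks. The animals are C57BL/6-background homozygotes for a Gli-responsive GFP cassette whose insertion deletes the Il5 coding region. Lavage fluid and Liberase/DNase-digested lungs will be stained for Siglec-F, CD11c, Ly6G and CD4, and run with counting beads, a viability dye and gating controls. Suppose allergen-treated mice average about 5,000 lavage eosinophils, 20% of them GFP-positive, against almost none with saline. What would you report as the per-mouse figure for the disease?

The arithmetic gives 5,000 × 0.20, or about 1,000 GFP-positive lavage eosinophils per mouse. Whether that represents the disease depends on whether these animals mount a normal eosinophil response.

One concern is that carrying a reporter could alter immunity, through GFP expression or extra Gli-binding sites. That would need to shift recruitment severalfold to upset a sorting plan, which is unlikely for an inherited, generally well-tolerated fluorescent marker.

The insertion site matters far more. The cassette deletes the Il5 coding region, so homozygotes make no IL-5. This cytokine drives the expansion of eosinophils in the marrow during allergy and supports their survival. Without it, a small basal population persists and can still be recruited, but most allergic airway eosinophilia is lost. Five weeks of house dust mite would typically yield roughly a hundred thousand or more lavage eosinophils in normal C57BL/6 mice, so 5,000 fits a severely blunted response. The near-empty saline controls show that recruitment depends on allergen, but not that its size is normal. Nor can the 20% safely be applied to a wild-type total, because eosinophils that develop and arrive without IL-5 may differ in Gli activity.

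The table should read "about 1,000 GFP-positive lavage eosinophils per allergen-treated IL-5-deficient reporter mouse (n = 3)", with the figure for ordinary C57BL/6 disease marked as not determined. The true number is probably much higher, plausibly by one to two orders of magnitude. To size the sort, run a pilot with a Gli reporter that leaves Il5 intact, or with heterozygotes checked against wild-type littermates for total eosinophil recruitment. Use 1,000 per mouse, less sorting losses, only if the sort will use these same homozygotes.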